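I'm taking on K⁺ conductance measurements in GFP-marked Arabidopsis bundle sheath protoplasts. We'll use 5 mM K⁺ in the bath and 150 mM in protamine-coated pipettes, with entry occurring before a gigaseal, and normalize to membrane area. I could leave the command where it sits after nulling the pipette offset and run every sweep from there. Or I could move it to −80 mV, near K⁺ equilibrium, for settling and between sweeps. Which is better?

I'm really choosing where the preparation will spend almost its whole working life. It's tempting to pick whatever seems most physiological. But a condition that suits an intact or securely attached specimen need not suit one handled differently, and even slow deterioration adds up over a long wait.

The natural-looking choice is −80 mV, and the difference in handling is that my cells open before they seal. Under those circumstances, these protoplasts often draw more and more inward current at negative holds until they're lost. I could lose them before getting a single curve. I couldn't have deduced that from the Nernst equation. It's practical experience from one lab, and nobody has established the cause.

I'll take the first option, making sure that the command reads 0 mV before contact. Usually the current will ease down to a plateau within ten minutes. A poor seal also passes little current there, so I'll test resistance and access with small steps. The price is that much of the K⁺ conductance stays open, which rules out ordinary leak subtraction and means using positive steps to close it. I can still reach −160 mV for a second at a time, returning to 0 mV for 20–30 seconds after each sweep.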